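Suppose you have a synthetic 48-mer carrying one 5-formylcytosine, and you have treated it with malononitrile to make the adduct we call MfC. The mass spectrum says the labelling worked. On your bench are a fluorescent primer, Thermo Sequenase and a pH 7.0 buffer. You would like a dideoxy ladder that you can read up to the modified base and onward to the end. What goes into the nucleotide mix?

Many of you will say extra dATP, because MfC famously reads as T. But at this pH the enzyme can put either A or G opposite the adduct, and it pauses after putting in A. Feed it dATP and you strengthen a cluster of truncated products in every lane.

So steer it towards G. Write this down: 37.5 µM dATP, 150 µM dGTP, and 75 µM each of dCTP and dTTP. Your four tubes get 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. Insertion is slow, so give 3 pmol primer, 4 pmol template and 2 U enzyme two hours at 60 °C in 10 µL.

Now the adduct may pass for C, since ddGTP terminates there. Add a fifth tube with 112.5 µM 3,7-dideaza-ddATP, which pairs with MfC, and believe its band only if it clearly exceeds a terminator-free control.

This qualitative recipe rests on a few short synthetic templates, so check that control for pausing. And keep it out of C-to-T conversion assays, where A is your signal.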